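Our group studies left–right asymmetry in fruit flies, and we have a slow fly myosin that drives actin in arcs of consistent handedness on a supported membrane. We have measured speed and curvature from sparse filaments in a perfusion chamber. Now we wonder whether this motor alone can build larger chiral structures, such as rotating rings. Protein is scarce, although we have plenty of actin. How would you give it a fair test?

Use that actin sparingly, beginning near 15 bound filaments/µm², around where filaments start moving together. Calculate this from labelled filaments per µm² divided by the fraction labelled. A crowded membrane could give you a false negative: well below full coverage, extra filaments seem to reinforce perfusion-aligned streams, making rings late and rare. Allow 60–90 minutes, since the ten-minute expectation applies to fast motors. The density guidance comes largely from a plant myosin, so go lower if streams endure and higher if filaments circle separately. A motor that curves only weakly may never form rings.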